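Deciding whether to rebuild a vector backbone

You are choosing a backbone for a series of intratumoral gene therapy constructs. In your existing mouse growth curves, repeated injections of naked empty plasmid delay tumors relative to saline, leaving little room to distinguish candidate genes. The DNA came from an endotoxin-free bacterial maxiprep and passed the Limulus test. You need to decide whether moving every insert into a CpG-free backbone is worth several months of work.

Postpone recloning until you have tested repurified vector. Bacterial immunostimulants invisible to the Limulus test can accompany plasmid through the kit, and a new backbone could carry them too.

Using endotoxin-free reagents, adjust part of one batch to 0.8 mg/ml in TE and add pH 5.2 sodium acetate to 0.3 M. Vortex in 0.03 volumes of TE-equilibrated Triton X-114. Give it 15 minutes on ice, ten minutes at 37°C, and two minutes at 400 × g at room temperature. Collect the upper layer and extract it twice more. Precipitate with 0.7 volumes of isopropanol, rinse with cold 70% ethanol, and redissolve in TE.

Follow tumor growth with saline, the untouched portion, and the extracted portion, keeping DNA dose and supercoiled fraction equal. Another endotoxin reading cannot settle this.

If the delay largely disappears, keep your backbone and extract all candidates and controls alike. If it survives, a CpG-free version is worth testing. Support for this remedy comes from a single laboratory, so base the decision on your own curves.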